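Anyone genotyping by DNA melting would expect both chromosomes to be copied equally. But a hidden variant under a primer can make two different alleles look like one, probably because the mismatched version falls behind during amplification.

Now consider malaria parasites stained in tissue. A species-specific probe can pass its controls and still miss parasites, possibly because its RNA target is folded, and the other species' share then rises. The chemistry differs, but in both cases one member's apparent abundance depends on another's recovery.

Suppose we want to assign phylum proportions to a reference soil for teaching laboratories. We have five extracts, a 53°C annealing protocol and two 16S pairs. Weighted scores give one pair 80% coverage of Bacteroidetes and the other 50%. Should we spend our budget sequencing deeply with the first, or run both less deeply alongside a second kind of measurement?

Once more we want proportions from unevenly recovered material, and extra depth only measures the distortion more precisely. Phyla replace our alleles and parasite species, but now many competitors are imperfectly matched, so either pair might inflate Bacteroidetes. Every class would inherit that error.

Take the second route. Coverage predictions can get even the direction wrong, with a supposedly neglected phylum appearing in excess. Make your second measurement qPCR on those five extracts, for Bacteroidetes, other major groups and total bacteria. Compare read shares with qPCR shares, looking for gains as well as losses. And check the weighted scores against ordinary mismatch counts, which may prove closer to what you sequence.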